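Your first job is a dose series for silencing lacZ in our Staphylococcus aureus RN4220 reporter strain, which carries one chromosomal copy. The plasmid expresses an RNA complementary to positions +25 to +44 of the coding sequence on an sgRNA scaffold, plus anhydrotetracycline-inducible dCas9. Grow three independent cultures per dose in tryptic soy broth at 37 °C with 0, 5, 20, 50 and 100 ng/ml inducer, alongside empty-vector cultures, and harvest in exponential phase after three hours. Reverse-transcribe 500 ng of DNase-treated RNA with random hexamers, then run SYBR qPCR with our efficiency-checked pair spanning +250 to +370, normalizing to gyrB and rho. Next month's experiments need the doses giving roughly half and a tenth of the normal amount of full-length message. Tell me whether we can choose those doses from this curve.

I need the qPCR signal to represent full-length message, so I'll start with where the block falls. A guide complementary to the message pairs with the nontemplate strand, the effective orientation for stopping elongation, and polymerase should stall near the start of the gene. Random hexamers could copy the resulting short transcripts, but those end well before +250 and cannot be counted. Polymerases that reach the amplicon have escaped dCas9, and I see no reason for them to finish less often than usual.

Could the guide distort the assay by annealing to lacZ RNA after extraction? It might obstruct reverse transcriptase at +44, but cDNA covering my amplicon is primed downstream and has crossed +370 to +250 before it gets there. That concern goes too. Effects of the inducer or dCas9 on general transcription are reasonably covered by two reference genes and exponential harvest, while three hours should allow ample turnover of a message that typically lasts minutes.

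What am I calling normal? If I set the uninduced culture to 100%, leaky dCas9 could give me a smooth curve with both doses wrong. The empty-vector cultures already supply the right denominator and will expose any leak. They will also show whether the series actually brackets both targets, which I can't know beforehand.

That leaves the assumption that the residual signal comes from RNA. Surviving chromosomal DNA would matter most near a tenth of normal, where it could pass for incomplete silencing. DNase treatment and a single gene copy make that unlikely to be serious, and the routine wells without reverse transcriptase, run on the most repressed samples, will settle it.

So yes, I'm fairly confident we can choose the doses from this curve. I'll run it as designed, express lacZ relative to empty vector, and interpolate the 50% and 10% doses within the measured range for use under the same culture conditions.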